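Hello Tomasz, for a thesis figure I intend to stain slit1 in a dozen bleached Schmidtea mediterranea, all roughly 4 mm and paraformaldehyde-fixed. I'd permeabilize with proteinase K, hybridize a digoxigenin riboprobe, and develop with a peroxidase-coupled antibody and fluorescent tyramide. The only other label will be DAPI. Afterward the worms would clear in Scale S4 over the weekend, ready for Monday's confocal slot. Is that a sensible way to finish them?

Yes, it is. The time to worry about Scale S4 is when RNA has been detected by hybridization chain reaction (HCR), in which fluorescent DNA hairpins assemble on the probes. In small bleached whole mounts of your species, that medium destroys the HCR signal. Those stains also come out brighter when the depigmentation solution DEEP-Clear S1 replaces protease and the probes are washed out at 23°C.

Your fluorescence, however, comes from tyramide, which peroxidase deposits covalently in the tissue, and your second channel is simply a nuclear dye. The experiment contains no HCR signal to lose. Tyramide staining of planarians works with both proteinase K and Scale S4.

Digest and post-fix as you normally do, then hybridize and wash at the temperatures your riboprobe protocol specifies. Block, apply the antibody, wash thoroughly and develop the tyramide. Once you have rinsed the worms and counterstained with DAPI, put all twelve in Scale S4, keep them dark for the weekend, and image on Monday.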